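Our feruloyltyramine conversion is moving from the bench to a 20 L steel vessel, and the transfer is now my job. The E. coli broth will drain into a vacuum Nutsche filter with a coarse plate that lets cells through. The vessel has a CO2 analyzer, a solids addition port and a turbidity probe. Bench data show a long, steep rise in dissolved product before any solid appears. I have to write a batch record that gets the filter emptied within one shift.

That solids port tempts me to charge seed, as I would in a chemical crystallizer. But I still have this product forming among live cells, and I still need a cake that drains. Pure or crude seed can remove the overshoot yet blind the filter, with no extra titer and with the early respiration dip still present.

The port therefore stays shut. At pH 7, 22–28 °C and an OD600 of 50–75, I will feed about 100 mmol of ferulic acid and 110 mmol of tyramine per hour into 20 L. Operators should let precipitation start on its own and expect CO2 output to halve for up to five hours. If it remains depressed and substrate accumulates, they should slow an early feed or harvest a late batch.

I will reserve the Nutsche for harvest day, since refrigeration beyond two days harms filtration.

Support for omitting seed is modest and comes from bench scale, so I will time a small filtration first. Should unseeded broth fail, any seeded alternative must beat it on filtration time and recovery.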